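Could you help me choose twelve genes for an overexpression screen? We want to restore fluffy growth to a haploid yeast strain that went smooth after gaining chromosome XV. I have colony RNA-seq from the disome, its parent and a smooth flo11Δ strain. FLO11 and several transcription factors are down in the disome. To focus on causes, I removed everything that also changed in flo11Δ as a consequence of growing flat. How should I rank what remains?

A yeast colony can lose its folds with very little change in expression, whereas deleting FLO11 affects many genes, including its upstream regulators TEC1 and MGA1. Because your disome represses FLO11, your filter may have discarded your best rescue candidates. Rebuild it before ranking.

Make two independent cis3Δ isolates in the parent. Verify that they are smooth and keep most of their FLO11 transcript, as support for this control comes from one background. If they stay fluffy, try another structural gene.

Sequence them alongside your three strains and calculate log2 fold changes against the parent. Leave chromosome XV out of normalization, and subtract one from its genes' values in the disome.

Set aside only genes that move by similar amounts in all the smooth strains. Return those shared with flo11Δ alone to your list, alongside the disome-specific changes. Fill your twelve places with FLO11 itself and strongly repressed genes, favoring regulators. Restoring FLO11 will also help test whether its repression drives the shared changes, since that feedback is still an inference.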